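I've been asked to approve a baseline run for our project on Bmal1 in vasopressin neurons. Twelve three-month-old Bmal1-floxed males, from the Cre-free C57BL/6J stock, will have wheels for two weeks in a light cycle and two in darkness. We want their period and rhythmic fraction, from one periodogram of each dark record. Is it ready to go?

This judges rhythmicity from one output over a short stretch. With a weakened clock, that can miss a rhythm that fades later or behaves differently on another instrument. Deleting Bmal1 in vasopressin neurons usually spares a faint home-cage rhythm, while wheel rhythms can vanish after 10–20 dark days. That is unexplained and varies between labs, so it will need checking when we have knockouts.

These animals have no Cre, however. Their floxed gene still works, so there is no weakened clock to misjudge, and normal mice give clear, sustained wheel rhythms. I'll approve the run as written, with two weeks of darkness and one periodogram per mouse.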